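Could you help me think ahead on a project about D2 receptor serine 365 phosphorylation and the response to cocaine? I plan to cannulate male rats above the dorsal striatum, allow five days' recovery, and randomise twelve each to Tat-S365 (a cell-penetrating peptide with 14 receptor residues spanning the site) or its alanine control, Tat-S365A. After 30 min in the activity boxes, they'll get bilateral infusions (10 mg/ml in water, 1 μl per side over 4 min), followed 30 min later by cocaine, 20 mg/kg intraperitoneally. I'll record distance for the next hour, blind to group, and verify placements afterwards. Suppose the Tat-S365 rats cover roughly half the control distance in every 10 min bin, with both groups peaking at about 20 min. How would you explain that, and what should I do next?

The unchanged shape of the time course is the most informative detail. With a stimulant, less distance can mean a stronger response, because rats that enter focused stereotypy stop travelling. That would usually produce a dip or plateau when the drug effect is greatest, followed by a rebound in locomotion as it wears off. Your groups peak together and keep the same ratio as the effect declines, and a single 20 mg/kg dose in naive rats generally produces plenty of locomotion. Stereotypy is therefore an unlikely explanation, and I would read this as a smaller locomotor response with normal timing.

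Both groups receive the same surgery, water vehicle, volume and Tat load, so the difference points to the serine. The likeliest explanation is that Tat-S365 acts as a decoy substrate, competing with the receptor for its kinase, while the alanine version competes poorly. This would mean that phosphorylation of D2 at serine 365 in the dorsal striatum normally supports cocaine-induced activity. The site lies in the third intracellular loop, so altered coupling or trafficking is plausible, although distance alone cannot establish the mechanism.

Next, test whether the peptide does what it was designed to do. Repeat the infusions, give cocaine or saline, and collect tissue around the injector tips about 20 minutes later. Measure serine 365 phosphorylation relative to total D2 receptor, using a validated phosphospecific antibody or targeted mass spectrometry. The decoy explanation predicts less phosphorylation with Tat-S365 than with Tat-S365A. Track these animals too, since the saline groups will tell you whether the peptide also affects spontaneous movement.

If phosphorylation falls, move on to surface D2 levels and downstream signalling, then use conditioned place preference to ask whether the effect extends to cocaine reward.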